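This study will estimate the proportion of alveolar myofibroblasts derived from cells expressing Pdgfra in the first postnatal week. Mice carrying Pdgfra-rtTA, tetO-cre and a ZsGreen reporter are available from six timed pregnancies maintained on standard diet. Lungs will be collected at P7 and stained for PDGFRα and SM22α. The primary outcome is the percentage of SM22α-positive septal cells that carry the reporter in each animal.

Reporter counts reflect both ancestry and drug exposure. Maternal chow alone risks underestimating the contribution, presumably because little doxycycline passes through milk. Every pup will therefore receive 100 mg/kg doxycycline intraperitoneally at P0, after which dams will eat 625 mg/kg doxycycline chow until collection. Because support for this choice is qualitative, we will verify efficiency in the first litter as reporter-positive PDGFRα-positive cells divided by all PDGFRα-positive cells. Undosed animals of the same genotype will define background. Low coverage will prompt a review of injection technique before the primary outcome is interpreted.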